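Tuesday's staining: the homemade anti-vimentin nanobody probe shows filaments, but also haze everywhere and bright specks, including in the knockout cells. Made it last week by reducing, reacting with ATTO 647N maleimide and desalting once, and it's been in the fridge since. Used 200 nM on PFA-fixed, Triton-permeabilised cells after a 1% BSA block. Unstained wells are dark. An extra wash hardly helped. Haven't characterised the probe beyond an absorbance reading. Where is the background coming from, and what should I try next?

My best bet is leftover free dye for the haze and aggregated probe for the specks. ATTO 647N is hydrophobic, and one desalt often leaves some behind. The conjugate itself can also stick, especially at 200 nM.

Run some on SDS-PAGE and scan the fluorescence before staining. Signal at the dye front indicates free dye. Repurify by size exclusion, or desalt twice more, then spin at 16,000 g or above for 15 minutes before use. Recheck absorbance, since more than one dye per intended cysteine suggests that reduction also opened the internal disulfide. If so, relabel fresh nanobody more gently, trying TCEP for 5 minutes at room temperature or 15 on ice.

Try 5, 20 and 50 nM on wild-type and knockout cells, with 3% BSA and 0.1% Tween-20 in the block and diluent. If clean probe still stains the knockout, switch to a more hydrophilic dye such as Alexa Fluor 647.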